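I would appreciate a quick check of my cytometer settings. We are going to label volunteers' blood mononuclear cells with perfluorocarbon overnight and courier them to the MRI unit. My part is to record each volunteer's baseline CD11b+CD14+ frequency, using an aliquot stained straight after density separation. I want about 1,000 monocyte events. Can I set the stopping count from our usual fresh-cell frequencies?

Yes, you can. The time to allow for a much smaller CD11b+CD14+ fraction is after overnight perfluorocarbon labeling and transport, which can lower it about tenfold in these cells while viability looks normal. Your aliquot is stained straight after separation and never meets the emulsion.

Divide 1,000 by the low end of your usual fresh monocyte fraction. If that is 10%, you need 10,000 live CD45+ single cells. Keep your routine viability stain and gates, and run the baseline samples with that stopping count.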